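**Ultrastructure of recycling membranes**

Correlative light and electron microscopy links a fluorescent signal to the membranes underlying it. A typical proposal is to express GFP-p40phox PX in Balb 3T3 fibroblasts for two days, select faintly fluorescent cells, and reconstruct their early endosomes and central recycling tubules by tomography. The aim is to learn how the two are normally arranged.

Confirm by confocal imaging that the recycling compartment is present before embedding anything. Two days of PX expression eliminates it, even faint cells lose central transferrin receptor, and transferrin release gives no warning.

Give sister cultures fluorescent transferrin for 45 minutes, then immunolabel Rab11a. Count clusters of each adjoining or underlying the nucleus in a few dozen expressers, faint ones among them, versus untransfected neighbours, GFP alone and non-binding R57Q. Where clusters are scarcer, test whether briefer or weaker expression preserves them. Section probe-expressing cells only from conditions matching the controls, and otherwise reconstruct probe-free cells.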